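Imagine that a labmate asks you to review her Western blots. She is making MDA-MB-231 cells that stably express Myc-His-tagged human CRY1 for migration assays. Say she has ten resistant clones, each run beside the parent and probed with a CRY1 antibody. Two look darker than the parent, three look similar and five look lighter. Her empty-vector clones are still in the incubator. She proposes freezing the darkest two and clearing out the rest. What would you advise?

Ask her to keep those plates for now. In these cells, a line expressing tagged CRY1 can contain less total CRY1 protein than its parent, while its CRY1 mRNA is over tenfold higher and its targets are repressed. Her rule would throw that line away. The observation comes from a single clonal line, so her own clones must tell her whether it applies to them.

First, have her grow the transfectants and several empty-vector clones in the same format. Suspension growth can lower CRY1 by itself, and you don't want that in the comparison.

Second, load equal protein and read each lane as two possible bands. The tagged protein runs more slowly, just above endogenous CRY1. Quantify the upper band, the lower band and their sum, each against actin. Expect the lower one to weaken in a working line. A pale lane can therefore still contain the protein she put in.

Third, and this matters most, ask what the targets are doing. Measure DBP mRNA, a direct target that should fall. Then blot the other clock proteins, expecting less PER1 and PER2 and more BMAL1.

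Why do we need several independent clones on each side? Any one clone might have begun with little CRY1 and low clock output, and it would pass for a repressed line. The empty-vector clones show you how much variation arises without the transgene.

Now she can decide. If DBP falls only in the dark clones, abundance is a usable guide. If the controls vary as much as the transfectants, she should try pools or inducible expression. If DBP falls reproducibly in clones without extra protein, she should stop choosing by darkness. The first thing to try then is to advance every clone with an upper band, however faint, and freeze those whose target repression is most reproducible.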